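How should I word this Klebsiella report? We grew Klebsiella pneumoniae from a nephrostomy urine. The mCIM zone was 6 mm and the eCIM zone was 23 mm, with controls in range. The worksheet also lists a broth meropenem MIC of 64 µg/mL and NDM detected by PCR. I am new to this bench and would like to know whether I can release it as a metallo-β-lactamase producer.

Best answer: Yes, release it. These two tests can mislead when a susceptible isolate has only a weak serine enzyme. The dense suspension exhausts the disk, and EDTA may then suppress the cells, which resembles enzyme inhibition. Your worksheet settles that concern, because the organism is resistant at a standard inoculum and carries a matching gene. Read the zones normally: 23 minus 6 is 17 mm, comfortably beyond the required 5 mm. Report an NDM metallo-β-lactamase producer, notify infection prevention and continue precautions. You need no extra inhibitor tests.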